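A component that has been nominally removed can leave enough activity behind to be credited to something else. Consider a sugar-interconverting enzyme filtered from a mixture before a second enzyme is tested. Traces probably survive, so sugars vanish that the second enzyme cannot use, and it receives undeserved credit. Users bringing rescue experiments to our electrode facility should keep this in mind.

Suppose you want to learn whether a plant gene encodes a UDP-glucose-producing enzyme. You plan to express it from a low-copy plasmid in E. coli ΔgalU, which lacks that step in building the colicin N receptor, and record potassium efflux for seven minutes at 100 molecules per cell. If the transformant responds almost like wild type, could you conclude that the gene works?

Rescue presumes an inactive starting point, but residual function can pass for restored function. The deletion corresponds to the filter, probable leftover receptor to the escaped enzyme, and your gene to the wrongly credited newcomer. Even an inactive gene would appear to work.

That conclusion would be unsupported. A precursor-supply deletion need not behave like a transferase deletion, and ΔgalU already gives near-normal efflux where ΔwaaG and ΔwaaF give none. Partial resistance in growth tests does not qualify it as a control. Run empty-vector ΔgalU beside your transformant, the parent and ΔwaaF, each with untreated controls, three times. If the empty vector responds as expected, assay UDP-glucose formation in extracts instead.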